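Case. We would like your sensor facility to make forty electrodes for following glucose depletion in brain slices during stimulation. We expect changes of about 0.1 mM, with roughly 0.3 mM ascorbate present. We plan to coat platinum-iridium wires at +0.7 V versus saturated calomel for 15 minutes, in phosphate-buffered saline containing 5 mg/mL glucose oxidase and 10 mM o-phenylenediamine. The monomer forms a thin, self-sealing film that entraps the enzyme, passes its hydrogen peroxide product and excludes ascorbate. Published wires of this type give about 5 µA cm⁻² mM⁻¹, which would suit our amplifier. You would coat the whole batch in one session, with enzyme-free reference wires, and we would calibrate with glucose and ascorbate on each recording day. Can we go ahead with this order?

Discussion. Start with the size of the signal. At the quoted sensitivity, a 0.1 mM change gives 0.5 µA cm⁻². Ascorbate at 0.3 mM could give something like a hundred times that on bare metal, so the film has to be very tight as well as hold enough enzyme.

Does this recipe make the film behind that figure? The potential, time and enzyme concentration look conventional. However, my background knowledge is that these brain glucose wires are usually coated from about 300 mM o-phenylenediamine, close to saturation, and you propose thirty times less. My first instinct is that this hardly matters, because growth stops when the surface is insulated, and dilute monomer can certainly seal clean platinum.

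But this surface will not be clean. At 5 mg/mL, protein adsorbs quickly, and the polymer must grow around it. Concentrated monomer may fill those gaps and trap the enzyme effectively, whereas dilute monomer could leave leaks or retain a different amount of active enzyme. Self-sealing therefore does not guarantee the published performance. This is a risk, and I cannot tell you its size from the recipe.

Would the reference wires rescue a leaky batch? They form without protein, so they could reject ascorbate better than the sensors do, leaving a residue after subtraction. Ascorbate can change during stimulation, making that residue look like a glucose response. Daily calibration would expose the fault, but only after all forty were made. It does deal adequately with ordinary drift and variation between wires, so I would drop those concerns.

Oxygen is harder to dismiss. The enzyme needs it, and stimulated slices consume it, so falling oxygen could mimic glucose depletion without appearing on the reference, particularly at high bath glucose.

I would hold the full order and first coat a few sensors and references at both 10 and 300 mM. Compare their responses to 0.1 mM glucose steps at your working glucose level with ascorbate present, repeating this at lowered oxygen. Then order forty using whichever recipe passes.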